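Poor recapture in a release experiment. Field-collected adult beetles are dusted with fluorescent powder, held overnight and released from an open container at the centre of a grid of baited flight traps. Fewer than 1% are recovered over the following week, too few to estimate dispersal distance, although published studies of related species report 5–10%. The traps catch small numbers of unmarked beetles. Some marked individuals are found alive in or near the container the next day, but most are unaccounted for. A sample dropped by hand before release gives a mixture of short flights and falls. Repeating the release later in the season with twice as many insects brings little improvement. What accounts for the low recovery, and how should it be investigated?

The likeliest explanation is that few of the released beetles are both ready to fly and responsive to the bait. However, these results cannot separate that from inefficient traps, and doubling the release would fix neither. I would consider the causes in this order:

- The beetles may be in the wrong state, such as dormant, newly emerged or gravid, especially if collected from resting sites. Dissect 20 for flight muscle, fat and ovaries, and try beetles caught in flight.
- Dusting and holding may impair them. Compare dusted and undusted beetles, both fresh and held overnight, with about 30 per group. If so, use minimal powder and release on the day of collection.
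- The traps may be inefficient, since a few wild catches say little without knowing abundance. Release proven fliers 5 to 10 m downwind of one, and change the lure, height or design if few arrive.
- They may leave the grid before responding to bait, in which case add distant traps.

The quickest first check is to film 100 beetles leaving a raised platform over a sheet, in warm, calm weather at their usual flight time. Count those that fly, walk off or stay, then search nearby with a UV torch after dark, which also reveals predation.

Report recapture per beetle that actually flew, and check which denominator the published studies used. If recovery stays low, use a tighter grid and pool several releases.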